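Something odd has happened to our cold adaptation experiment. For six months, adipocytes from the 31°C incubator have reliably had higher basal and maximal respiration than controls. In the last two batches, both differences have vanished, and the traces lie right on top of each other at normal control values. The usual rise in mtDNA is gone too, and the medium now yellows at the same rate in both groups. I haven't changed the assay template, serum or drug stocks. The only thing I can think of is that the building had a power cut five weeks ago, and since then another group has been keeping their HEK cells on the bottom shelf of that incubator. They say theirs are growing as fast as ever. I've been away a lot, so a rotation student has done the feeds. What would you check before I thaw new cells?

Check the incubator's actual temperature, because I suspect it has been at 37°C since the power cut. HEK cells should slow markedly at 31°C, so their normal growth is the giveaway, and it fits your cells losing the respiration, mtDNA and medium differences together. Either the controller reverted to its default or someone turned it up for the HEKs.

Look at the setpoint, then leave an independent thermometer in a beaker of water on your shelf for a few hours, ideally logging overnight. Don't rely on the display, which could be wrong. Download any temperature history, and ask the other group whether they changed the setting or assumed it was a normal incubator.

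If it really is at 31°C, ask the rotation student to walk you through a feed, including where each plate goes back. Cold plates returned to the control incubator would give the same result, and comparing labels and locations with the feeding records should settle it. Only if both temperature and handling check out would I test for mycoplasma as the cause and compare a fresh thaw with your current cells, although a test is sensible anyway now that you're sharing.

Assuming it's warm, agree another home for the HEKs, reset it, and confirm a stable 31°C and the correct CO2 for a day before starting. You probably don't need to thaw, since your controls are behaving normally. Start a new batch from the current precursors and give it the full conditioning period. If you maintain a continuously cold-adapted line, though, go back to a vial frozen before the outage, as five warm weeks have changed its history.

Flag everything cultured there since the power cut and exclude those two batches from the cold comparison. Your earlier six months of data stand. A setpoint label on the door and a cheap logger with an alarm should prevent a repeat.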